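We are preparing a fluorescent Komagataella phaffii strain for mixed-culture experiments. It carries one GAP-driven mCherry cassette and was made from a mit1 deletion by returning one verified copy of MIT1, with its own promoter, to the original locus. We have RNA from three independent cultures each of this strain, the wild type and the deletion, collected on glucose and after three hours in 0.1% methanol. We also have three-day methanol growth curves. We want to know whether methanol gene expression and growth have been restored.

Complementation calls for a copy-number series when a constitutive promoter such as GAP is the only source of Mit1, because that supply can fall below the level normally induced by methanol. Here MIT1 has its own promoter, location and copy number, and GAP drives only the label. An ordinary complementation analysis is appropriate.

1. We will run qPCR for MIT1, AOX1, DAS and ACT1, checking primer efficiencies, melt curves, and controls lacking template or reverse transcriptase. We will also confirm that ACT1 is stable across samples at equal RNA input.
2. Technical replicates will be averaged, leaving the independent culture as the unit of analysis.
3. For each sample, ΔCt will be the target Ct minus the ACT1 Ct. Subtracting the mean ΔCt of the glucose-grown wild type gives ΔΔCt. Provided that efficiencies are near 100%, relative expression is 2^(−ΔΔCt). Undetected transcripts will be reported as below the detection limit.
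4. We will compare strains on methanol using ΔCt values, then convert the differences and their 95% confidence intervals to fold changes.
5. For each growing culture, the growth rate will be the slope of the natural logarithm of blank-corrected optical density against time during exponential growth. Lag and final density will also be reported.
6. We will confirm that the deletion shows poor target induction and fails to grow on methanol, which establishes that the assays detect loss of function.
7. Before examining strain differences, we will set acceptable margins for expression and growth according to the needs of the mixed-culture work. Restoration will be accepted if the intervals for the labeled strain relative to wild type lie within those margins. Intervals that cross a margin will be called inconclusive.

If these criteria are met, the strain will go forward as built.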